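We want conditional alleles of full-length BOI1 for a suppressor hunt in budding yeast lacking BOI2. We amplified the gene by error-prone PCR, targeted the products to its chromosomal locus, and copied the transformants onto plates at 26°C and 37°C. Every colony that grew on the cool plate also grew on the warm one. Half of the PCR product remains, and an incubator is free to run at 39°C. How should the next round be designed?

Screen at 35°C, with the library on a centromeric plasmid. The reasoning starts from what a colony reports.

1. A cell grows when Boi1 function exceeds some minimum.
2. That function plausibly depends on how much PH domain is bound to membrane. For weak binding, this is roughly proportional to working protein × affinity × available PI(4,5)P2.
3. Warming can lower the first two factors, but cells raise the third at 37°C.
4. The product can therefore dip below the minimum and climb back.

The lipid explanation is unproven, but some full-length mutants do fail at 35°C and grow at 37°C. Your plates would pass them as normal, and 39°C cannot be assumed to expose them.

Protein amount may matter too, since these alleles have been recovered on plasmids but not by integration. Delete chromosomal BOI1 under cover of a wild-type URA3 plasmid, introduce the library, and remove the cover on 5-FOA at 26°C. Replicate to measured temperatures of 26°C, 35°C and 37°C for two days. Keep every 35°C failure, confirm it by serial dilution, and select suppressors there beside an empty-vector control.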